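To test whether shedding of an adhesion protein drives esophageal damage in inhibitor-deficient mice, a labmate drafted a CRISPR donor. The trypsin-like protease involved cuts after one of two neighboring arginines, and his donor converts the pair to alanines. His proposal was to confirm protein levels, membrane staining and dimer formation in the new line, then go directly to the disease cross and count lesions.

Those checks could all pass in a mouse whose adhesion protein barely works, leaving persistent lesions impossible to interpret. Redraft the donor with one change, glutamine for the arginine just before the cut. Mutating its partner risks that loss of function for potentially little benefit, so reserve it for substantial leftover cleavage in tissue. Then benchmark inhibitor-positive homozygotes against wild types, protease nulls and substrate nulls on lifespan, esophageal histology and permeability. Count lesions for rescue only if the line does not resemble the substrate null. With precedent from only one protein, glutamine also has to earn that approval.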